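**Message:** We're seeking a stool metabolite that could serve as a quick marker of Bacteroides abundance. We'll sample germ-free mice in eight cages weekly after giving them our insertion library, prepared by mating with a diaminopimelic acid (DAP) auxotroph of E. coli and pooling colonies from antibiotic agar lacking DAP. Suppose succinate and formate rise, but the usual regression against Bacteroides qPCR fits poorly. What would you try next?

**Reply:** Your chemical measurement responds to everything living in the gut, while your count covers just one of the two species that meet during library construction. If the other lingers, its contribution looks like noise, and more replicates won't identify it.

The second species here is the mating donor, and E. coli both makes and uses these acids. Different donor loads among mice could blur a real relationship, making you discard a useful marker. You could also mistake part of the overall rise for Bacteroides output. A poor fit wouldn't prove any of this, but it is cheap to investigate.

I would next search for the donor, which can come through antibiotic selection without DAP and appear in germ-free mice. How it survives is unsettled, though leftover DAP is one candidate.

Your existing DNA extracts will do for shotgun profiling. Include germ-free stool, extraction blanks and a donor-spiked control, and verify hits with donor-specific markers and culture, especially soon after gavage, when dead cells can leave DNA. Plate the outgrown inoculum in air too, with and without DAP.

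If you find donor, see whether the acids track its load, remembering that a lack of correlation doesn't clear it. The stronger test is to repeat the calibration in mice given pure wild-type Bacteroides.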